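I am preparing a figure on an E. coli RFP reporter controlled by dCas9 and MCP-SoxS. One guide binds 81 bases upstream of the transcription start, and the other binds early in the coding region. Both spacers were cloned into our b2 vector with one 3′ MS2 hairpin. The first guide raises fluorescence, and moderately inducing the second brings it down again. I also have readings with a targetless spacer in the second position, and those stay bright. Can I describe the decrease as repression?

Most people would simply compare fluorescence with and without the second guide, and that is right here. The comparison can mislead when a plain sgRNA displaces an MS2 guide from shared dCas9, erasing activation even without a target. Your guides already share one scaffold, which still represses downstream despite recruiting SoxS.

Keep the constructs and report fold repression as background-corrected, density-normalised fluorescence with the activator alone divided by that with both guides. Experience varies across laboratories, so check that your targetless control stays level at every dose you plot.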